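Grow a population under a handicap, and you favour whichever members escape it.

Take mutant hamster cells that lack certain surface sugars and serve as negative controls for binding. A stock can contain sugar-making cells, of unknown origin, that take over within weeks. Mutant and parent then bind alike, and the sugar seems irrelevant.

Or take a plasmid encoding a bacterial defence against phages. Recovered in an ordinary cloning strain, it can come back broken, possibly because working copies harm that host. A harmless edit then gets the blame. In both cases, what grew differs from what the label says.

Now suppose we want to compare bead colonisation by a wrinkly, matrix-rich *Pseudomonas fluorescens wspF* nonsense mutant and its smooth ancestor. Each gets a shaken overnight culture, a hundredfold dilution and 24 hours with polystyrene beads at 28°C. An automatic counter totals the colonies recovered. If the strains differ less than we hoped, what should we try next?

Again, growth separates the strain we chose from the cells we measure, giving any that lose a handicap time to spread. Matrix corresponds to the defence system, and smooth variants to the broken plasmids or sugar-making cells. We could be crediting wrinkly cells with a mixture's behaviour, and dismissing the mutation unfairly.

Indeed, 20–40% of this mutant's bead colonies can be smooth, probably owing to suppressors, though the figure comes from just one allele. Beads do not filter them out. Nor can we simply purify the stock once, as we might with hamster cells, because the mixture can develop within the experiment.

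So repeat from three separate wrinkly colonies, without extra liquid passages. Disperse and plate both the inoculum and the bead harvest, and score colony shape by eye. Report total counts, wrinkly counts and smooth fractions for every replicate.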